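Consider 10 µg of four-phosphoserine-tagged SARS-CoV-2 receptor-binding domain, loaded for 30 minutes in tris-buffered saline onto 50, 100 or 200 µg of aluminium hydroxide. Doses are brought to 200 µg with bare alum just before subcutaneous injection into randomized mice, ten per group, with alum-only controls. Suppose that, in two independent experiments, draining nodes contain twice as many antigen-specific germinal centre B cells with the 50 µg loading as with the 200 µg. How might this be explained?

Every immunized mouse receives 10 µg of antigen and 200 µg of alum, so neither total dose explains the difference. What varies is how the antigen is distributed. Loading onto 50 µg gives 0.2 µg of antigen per µg of alum, whereas loading onto 200 µg gives 0.05. The first preparation therefore contains a minority of densely coated particles among bare ones, and the second contains particles that all carry about a quarter of that density.

This reasoning depends on the antigen staying where it was loaded. Could it spread onto the bare alum added at the end? Phosphoserines bind by ligand exchange with surface hydroxyls, and with four attachment points, several bonds must be broken at once for a molecule to leave. Little should move in the short interval before injection. Any antigen that did move, or that had remained unbound and was captured by the added alum, would make the preparations more alike. Redistribution would thus shrink the difference, and it does not account for a twofold advantage seen in two randomized experiments.

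Density matters because firmly anchored antigen can reach the draining node still attached to small alum particles. A B cell meeting a densely coated particle can engage many receptors together, which strengthens signalling and promotes antigen uptake. It can then present more peptide to follicular helper T cells and compete better for the help needed to enter and remain in a germinal centre. On this account, the 100 µg loading should fall between the other two, unless the response has already reached a plateau at that density.

The most likely explanation is that loading onto less alum displays the antigen about four times more densely, improving B cell receptor cross-linking and so recruiting and sustaining more antigen-specific germinal centre B cells.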